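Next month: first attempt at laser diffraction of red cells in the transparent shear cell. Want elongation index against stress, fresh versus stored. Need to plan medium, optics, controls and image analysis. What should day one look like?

I'd spend day one getting a repeatable curve from fresh blood, plus a rigid control. Beforehand, arrange blood handling approval and prepare about 5.5% PVP (360 kDa) in PBS at pH 7.4 and 290 to 300 mOsm/kg. Aim for 30 mPa s and measure it at your working temperature, ideally 37 °C, since it sets the stress.

Dilute EDTA blood about 1:200 and load a bubble-free gap of 0.3 to 0.5 mm. Send a red laser of about 1 mW through it onto a screen 20 to 30 cm away, blocking the direct beam. Save unsaturated raw images at fixed exposure, including dark, medium-only and resting frames. Take the medium-only frames at several plate rotations, since some patches of glass can add streaks that distort the pattern. If streaks appear, clean the glass and mask any that remain in those blanks. The resting pattern should be circular.

Run eight logarithmic steps from 0.3 to 30 Pa, roughly 10 to 1000 per second, holding each for 20 seconds. With parallel plates, use the shear rate at the beam. Do three loadings, then cells fixed in 0.05% glutaraldehyde for 30 minutes and washed, which should barely elongate.

Subtract the background, fit an ellipse at a consistent relative intensity and calculate EI = (L − W)/(L + W). Expect the long axis perpendicular to flow, with fresh cells reaching about 0.5 to 0.6.

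Once loadings agree within about 0.02, add stored cells at matched concentration and compare maximum EI and half-maximal stress. Make one batch of medium for the whole study, because osmolality differences can mimic storage effects.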